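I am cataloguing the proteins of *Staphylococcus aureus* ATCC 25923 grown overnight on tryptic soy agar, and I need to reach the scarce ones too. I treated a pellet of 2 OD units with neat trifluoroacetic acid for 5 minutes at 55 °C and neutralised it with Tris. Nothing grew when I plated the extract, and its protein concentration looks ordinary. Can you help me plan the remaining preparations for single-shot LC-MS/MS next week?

Switch to bead-beating. In *S. aureus*, that acid treatment may identify only a third as many peptides, and neither sterile plates nor protein assays will warn you.

Heat each pellet in 500 µL of 2% SDS for 10 minutes at 95 °C. Beat with 0.1 mm silica beads for three 45-second cycles at 6.5 m/s, resting 90 seconds between cycles. Clarify, clean up on magnetic SP3 beads and digest. Recheck inactivation separately.

Evidence across strains is thin, so compare peptide identifications from both methods in triplicate, using one culture, equal loads, identical acquisition and no match-between-runs.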